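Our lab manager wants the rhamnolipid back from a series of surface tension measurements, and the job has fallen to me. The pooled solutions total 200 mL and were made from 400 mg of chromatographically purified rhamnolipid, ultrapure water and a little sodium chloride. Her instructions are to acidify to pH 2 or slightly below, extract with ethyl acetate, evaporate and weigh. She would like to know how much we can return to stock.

Is there any reason to fuss over the exact pH? With culture supernatant there would be. Too much or too little acid can produce a stubborn layer between the phases, probably made of proteins and peptides, and rhamnolipid can leave the water without reaching the solvent.

These solutions, though, contain only purified compound, water and salt. They have no source of protein to build that layer. The acid just has to protonate the rhamnolipid, and pH 2 does that comfortably. Her instructions are right, and a pH comparison would waste material.

I'll acidify with HCl, extract promptly with three portions of ethyl acetate, and let the phases settle each time. Then I'll combine the upper layers, wash with a little brine, dry over sodium sulfate, filter and evaporate in a tared flask. Once the weight is constant, I'll divide the residue mass by the original 400 mg and report that as the fraction reclaimed. The material can then be labeled and returned to the freezer.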